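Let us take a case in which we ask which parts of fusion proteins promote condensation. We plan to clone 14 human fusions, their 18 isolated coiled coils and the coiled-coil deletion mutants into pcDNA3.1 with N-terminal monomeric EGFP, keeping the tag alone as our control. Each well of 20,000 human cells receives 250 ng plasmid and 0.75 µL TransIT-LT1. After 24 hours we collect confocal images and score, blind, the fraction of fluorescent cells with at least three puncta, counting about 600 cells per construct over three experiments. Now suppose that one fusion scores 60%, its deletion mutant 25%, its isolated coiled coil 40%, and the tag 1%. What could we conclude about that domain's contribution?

I have two comparisons to work with. Removing the coiled coil takes the fusion from 60% to 25%, and adding it to the tag takes the score from 1% to 40%. Both are large changes pointing the same way.

My first question is whether expression could explain them, since equal plasmid masses need not give equal protein concentrations. The deletion mutant would have to accumulate poorly enough to put more than half of the otherwise positive cells below the condensation threshold. Transient expression spans a very wide range between cells, so I would roughly expect that to require a severalfold drop. That is possible, but the promoter, tag and translation start are shared, and nothing here suggests that the shorter protein is unstable. The isolated coil may well be more abundant than the fusion, but free mEGFP also expresses strongly and stays diffuse. Expression could therefore shift the percentages, yet is unlikely to create the whole pattern. Comparing cells of similar brightness in the existing images would refine the effect sizes.

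I also wonder whether the tag could help an oligomeric coil form larger clusters. That would need appreciable attraction between the fluorescent proteins, which the monomeric variant largely removes, so I give it little weight.

I would conclude that this coiled coil is sufficient to drive puncta formation by the tagged construct in these cells, and that it contributes substantially to condensation of the full fusion. It is not strictly necessary, because the deletion mutant remains well above background, so other regions also promote assembly. I would not treat the percentages as additive shares of the activity, and the score alone does not say whether the puncta are liquid or involve cellular partners.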